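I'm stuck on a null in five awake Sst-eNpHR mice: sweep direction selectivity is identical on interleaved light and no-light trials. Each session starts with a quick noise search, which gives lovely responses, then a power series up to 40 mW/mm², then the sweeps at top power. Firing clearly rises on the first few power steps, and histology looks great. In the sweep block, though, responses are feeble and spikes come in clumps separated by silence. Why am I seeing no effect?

My best bet is that your power series pushes cortex into an abnormal, bursty state before the sweeps begin. The early rate increase shows that the opsin works, but feeble responses with bursts and silences suggest excessive disinhibition, which destabilizes recurrent excitation. That state can outlast the light and affect both trial types, so this null says little about Sst cells and direction selectivity.

Bright light doesn't do this in every preparation, so check your existing recordings by plotting no-light firing and LFP across each session. Clumping that starts at the higher steps, especially with large, sharp LFP deflections, would support this. Heating is the next candidate, and would also appear in an opsin-free mouse given the same protocol. Drowsiness causes clumping too, but should track pupil size and reverse with arousal.

Next time, drop the full power series. In each mouse, raise brief pulses from dim and stop at the first clear rise in spontaneous firing (25 to 100%, often at 1 to 3 mW/mm²). Run the sweeps at that power. Illuminate from 500 ms before each sweep until 300 ms after it, subtract each condition's own baseline, and leave several seconds between light trials. Ramp the light off over 100 to 200 ms to reduce rebound.

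Before any light, run a short sweep block to confirm that sweeps drive these cells, then repeat the noise after calibration and every few minutes, and stop if responses fade. Unexposed animals are best, since the change may not reverse. Reuse these mice only if their responses and steady spontaneous firing have both recovered.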